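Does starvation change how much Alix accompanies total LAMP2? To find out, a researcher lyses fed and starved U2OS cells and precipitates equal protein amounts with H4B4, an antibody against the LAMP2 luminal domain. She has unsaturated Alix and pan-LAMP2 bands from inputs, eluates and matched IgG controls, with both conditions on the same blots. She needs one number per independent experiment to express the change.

Begin by asking what the beads collect. Isoform misassignment arises when a tail antibody such as anti-LAMP2B ab18529 also collects LAMP2A, whose partners are then credited to LAMP2B. Here the antibody recognizes the domain shared by all isoforms, and the question concerns total LAMP2. Capturing LAMP2A is intended, so standard normalization applies without isoform blots or knockouts.

Let L be the eluate's LAMP2 signal after subtracting its IgG background. The Alix signal P consists of background P₀, estimated from the IgG lane, plus a part proportional to captured LAMP2:

P = P₀ + rL.

Rearranging gives r = (P − P₀)/L, the Alix recovered per unit of LAMP2. Dividing by L corrects for unequal bait recovery. The value still includes the two antibodies' detection efficiencies, but these cancel between conditions on the same blots:

F = r(starved)/r(fed).

Calculate F for each experiment, summarize log F with a confidence interval, and inspect the inputs for altered Alix abundance. An F reliably above one means that more Alix co-precipitates per unit of total LAMP2 after starvation.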